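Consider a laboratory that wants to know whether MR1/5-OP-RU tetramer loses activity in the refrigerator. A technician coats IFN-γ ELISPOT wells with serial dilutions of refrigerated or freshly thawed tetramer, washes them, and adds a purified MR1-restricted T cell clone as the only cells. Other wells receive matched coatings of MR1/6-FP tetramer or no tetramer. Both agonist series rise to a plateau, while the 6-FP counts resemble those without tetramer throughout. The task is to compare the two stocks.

The tetramer is fixed to the plate, and the wells contain no separate presenting cells. This assay therefore measures direct recognition. Concern about MR1/6-FP arises when soluble reagent is given to monocyte-derived dendritic cells, where high concentrations can activate a clone that ignores the plate-bound form. That effect is unexplained and is known from just one clone. Here there are no dendritic cells to take up the reagent, so the flat control can be accepted and the ordinary analysis applies.

First, average the replicate wells at each coating concentration. Use the wells with T cells and no tetramer as background, and plot both agonist series alongside the 6-FP series.

Second, fit the replicate counts for each stock to response = bottom + (top − bottom)/(1 + (EC50/dose)^h). Bottom and top are the plateaus, h is the slope, and EC50 is the coating concentration that gives a response halfway between the plateaus. The control needs no fit. Report that it remained at background over the tested range.

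Third, fit the two stocks again with one shared EC50, and compare the models by an extra sum-of-squares F-test. Calculate F = [(SS_shared − SS_separate)/(df_shared − df_separate)]/(SS_separate/df_separate), where SS is the residual sum of squares and df is the residual degrees of freedom. A small P value supports a difference in potency.

Fourth, divide the refrigerated stock's EC50 by that of the fresh stock, and give a confidence interval. A ratio above one means that more refrigerated material is needed to reach half-maximal activation. Both reagents are tetramers, so converting to ligand concentration would leave the ratio unchanged.

Finally, choose a coating concentration on the rising portion of the curve for future storage checks, since saturation conceals lost activity. Ligand-transfer tests with MR1-knockout presenting cells are unnecessary for this question, and the existing wells are sufficient.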